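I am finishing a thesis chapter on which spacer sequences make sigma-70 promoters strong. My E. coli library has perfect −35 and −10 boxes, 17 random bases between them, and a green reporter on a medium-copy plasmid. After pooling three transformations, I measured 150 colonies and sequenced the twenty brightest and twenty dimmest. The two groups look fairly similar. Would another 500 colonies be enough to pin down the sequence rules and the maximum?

Spend that effort on two control libraries first. Your design may kill most transformants, and more picking would only revisit the survivors. Both of your groups could share a motif that keeps cells alive by reducing transcription. This rests on limited evidence, so test your own plasmid.

1. Build your library again alongside one with 15 bp spacers and one with the random stretch but neither box. Match the DNA and competent cells, and replicate the assemblies.
2. Divide your colony yield by each control's. A gap that replicate variation cannot explain suggests selection.
3. Sequence a few dozen randomly chosen clones per library. Judge motif frequencies against the boxless set, for synthesis bias, and against 1/4^k for k defined bases at one position.
4. Fix any enriched motif in an otherwise random spacer library to learn whether it lowers output.
5. Try weaker translation, recloning your best promoter for comparison. Stronger recoveries implicate protein burden, but no change leaves harmful transcription possible.

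If the controls match your library, go on sampling. Otherwise, write that your brightest clone is the strongest recoverable in this construct and that the true maximum remains unknown.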